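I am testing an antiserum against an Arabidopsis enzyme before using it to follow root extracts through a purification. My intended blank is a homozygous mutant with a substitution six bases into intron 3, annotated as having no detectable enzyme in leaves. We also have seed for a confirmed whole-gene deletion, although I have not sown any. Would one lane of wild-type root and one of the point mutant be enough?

Sow the deletion too, and expect some enzyme in the point mutant's roots until you have checked. A change that far into the intron can permit normal splicing or in-frame skipping, so the leaf annotation may not carry over. With only two lanes, genuine enzyme could pass for antiserum background.

Load equal amounts of root protein from all three genotypes on one membrane. A band absent only from the deletion points to leftover enzyme, whereas one common to all suggests cross-reaction. If enzyme persists, use deletion roots as your blank.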